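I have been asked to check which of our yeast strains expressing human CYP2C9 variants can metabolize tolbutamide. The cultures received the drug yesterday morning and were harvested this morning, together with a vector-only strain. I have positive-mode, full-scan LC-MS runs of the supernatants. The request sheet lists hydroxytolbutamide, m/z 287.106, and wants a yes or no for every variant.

The site being oxidized is an aryl methyl, and its alcohol has had a day among living cells. It could have drained irreversibly to acid despite yeast's reductases, making a working variant look dead. I don't know whether tolbutamide goes that far here, so I'll extract 301.085 for the acid and 285.090 for the aldehyde alongside 287.106. Products count if they exceed the vector control and fragment correctly. Any blank variant gets a microsomal assay before I write "no," since cells can hide activity even while oxidizing an easier substrate.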